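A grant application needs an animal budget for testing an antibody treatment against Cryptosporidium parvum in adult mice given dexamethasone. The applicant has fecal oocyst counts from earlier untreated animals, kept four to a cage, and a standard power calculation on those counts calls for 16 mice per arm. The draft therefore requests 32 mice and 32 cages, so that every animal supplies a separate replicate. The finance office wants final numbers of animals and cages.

Begin with how a count arises. A mouse sheds detectably with probability p. Define its response as Y = log(mean count over time + 1), which is zero for nonshedders. If shedders have mean response a and variance s², then

E(Y) = pa, and σ² = ps² + p(1 − p)a².

For 80% power at a two-sided 5% level, detecting a difference Δ takes about n = 16σ²/Δ² independent mice per arm, assuming similar variances.

Both p and a depend on housing. For mice in fours, plan on p of 0.90–0.95. For mice alone, plan on 0.55–0.60, with counts severalfold to tens of times lower. Since treatment cannot push Y below zero, Δ cannot exceed pa. Isolation lowers that ceiling and mixes many zeros into the controls. The draft thus borrows its power from an infection it may never obtain. Budget for fours, and get individual samples by repeatedly placing marked mice in clean beakers for about ten minutes.

Now derive the cost of grouping. With m cagemates correlated by ρ, a cage mean has variance

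[mσ² + m(m − 1)ρσ²]/m² = (σ²/m)[1 + (m − 1)ρ].

The required number therefore grows by 1 + (m − 1)ρ. With n = 16 and m = 4, correlations of 0.1, 0.3 and 0.5 require 6, 8 and 10 cages per arm after rounding up. The middle assumption gives a total budget of 64 mice in 16 cages.

For this calculation to apply, randomize whole cages, use one shipment or block by shipment, and analyze cage means of Y with nonshedders retained. Allow funds to verify some counts, including negatives, by quantitative PCR. Check control shedding before judging efficacy, and report any changes in group size.

The housing figures rest on sparse evidence, so refine them with a pilot. If isolation is unavoidable, recalculate with p as low as 0.40 and a much smaller a.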